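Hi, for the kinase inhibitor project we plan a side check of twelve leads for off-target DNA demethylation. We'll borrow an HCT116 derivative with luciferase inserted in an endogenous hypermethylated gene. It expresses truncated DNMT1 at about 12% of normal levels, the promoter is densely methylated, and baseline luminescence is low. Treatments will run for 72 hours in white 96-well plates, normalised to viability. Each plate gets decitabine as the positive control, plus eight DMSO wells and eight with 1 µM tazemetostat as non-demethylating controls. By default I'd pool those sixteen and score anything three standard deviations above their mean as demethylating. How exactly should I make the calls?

The threshold should describe wells in which the reporter is unaffected, so pooling requires both control treatments to be inactive on luminescence. DMSO is suitable when matched across wells. Viability normalisation handles moderate differences in cell number, and decitabine shows whether 72 hours allows enough replication for passive demethylation.

Tazemetostat does not directly demethylate DNA, but it inhibits EZH2 and so relieves Polycomb repression. Dense promoter methylation would often keep a gene silent regardless. These cells, however, have very little DNMT1, and when methylation maintenance is weakened, silencing can depend more heavily on H3K27 methylation. Low baseline luminescence shows that the gene is off without showing what holds it off. Whether this locus responds is uncertain, but tazemetostat cannot be assumed to be a blank.

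Even a modest response would matter. Suppose, for illustration, that DMSO reads 1.0 and tazemetostat 2.0, each with a standard deviation of 0.1. DMSO alone gives a cutoff of 1.3. The pooled wells have a mean of 1.5 and a standard deviation near 0.53, giving a cutoff of about 3.1. A lead that tripled expression would be cleared, while a strong decitabine response would make the plate look sound. Eight extra control wells do not justify that risk.

The same biology limits what a positive means, since kinase inhibitors can also change chromatin or transcription without changing DNA methylation.

The calls should therefore use each plate's eight DMSO wells alone, flagging viability-normalised signals above their mean plus three standard deviations on plates where decitabine responds clearly. Tazemetostat is reported separately as a comparator. Flagged leads are scored as reporter reactivators, and are called demethylating only if bisulfite sequencing shows loss of methylation at the promoter.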